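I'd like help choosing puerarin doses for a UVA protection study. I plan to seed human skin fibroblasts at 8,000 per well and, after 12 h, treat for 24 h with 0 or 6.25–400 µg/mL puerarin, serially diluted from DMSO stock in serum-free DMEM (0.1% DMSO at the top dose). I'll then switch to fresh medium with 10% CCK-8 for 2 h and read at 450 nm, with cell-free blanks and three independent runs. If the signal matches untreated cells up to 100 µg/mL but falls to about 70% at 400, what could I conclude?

My first thought is whether DMSO could explain the drop, since it rises along with the puerarin. The maximum is 0.1%, though, and fibroblasts generally tolerate that well for 24 hours. A 30% loss would usually take something around 1% or more. Serum-free medium may make the cells a little more sensitive, but hardly tenfold, so solvent is an unlikely explanation. A 0.1% vehicle well would confirm that cheaply.

That percentage does make me check the stock. Reaching 400 µg/mL at 0.1% DMSO requires 400 mg/mL, nearly 1 M, which may be hard to dissolve. The final concentration, about 1 mM, is reasonable in medium, but I would confirm that the stock is completely clear. Undissolved material would make the real doses lower than labelled, and a weaker stock would mean recalculating the DMSO.

I also wonder whether puerarin, a phenolic antioxidant, could reduce the CCK-8 reagent directly. Changing the medium removes nearly all of it, and any carryover would tend to raise the signal, so it cannot explain the fall. The assay does measure total dehydrogenase activity, so 70% could reflect fewer cells or less active ones.

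With a properly dissolved stock, I would conclude that puerarin up to 100 µg/mL (about 240 µM) causes no detectable loss of metabolic viability over 24 hours in these conditions, while 400 µg/mL is moderately inhibitory or cytotoxic. The decline begins somewhere above 100, and the 200 µg/mL wells will help locate it. I would take 25, 50 and 100 µg/mL into the UVA study, with matched DMSO and unirradiated wells at each dose, since this screen establishes tolerance in the dark and protection remains to be tested.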